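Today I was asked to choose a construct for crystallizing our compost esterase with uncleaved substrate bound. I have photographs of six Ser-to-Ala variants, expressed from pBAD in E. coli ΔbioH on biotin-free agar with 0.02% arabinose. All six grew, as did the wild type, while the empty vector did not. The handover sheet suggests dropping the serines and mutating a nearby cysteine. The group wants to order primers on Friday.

My choice depends on knowing the nucleophile, and these photographs exclude none of the serines. A cell gets by on a few hundred biotin molecules, which a badly damaged enzyme might supply when overproduced.

I need plates without arabinose. I'll restreak everything on M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids, antibiotic and 0.1 U/mL avidin, relying on the promoter's leak. A second set gets 0.02% arabinose, and a viability set gets biotin instead of avidin. The uninduced set decides, provided the wild type grows well and the vector fails. If the wild type needs arabinose, I'll use the least that works.

A variant that grows only when induced goes to the top of my list, since that pattern fits loss of the nucleophile. It also fits an unstable protein, so I'll purify it and compare it with the wild type from 3 to 100 nM.

Any leftover activity could consume substrate during crystallization, so I should also check a long incubation at high protein concentration. The cysteine primers can wait.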